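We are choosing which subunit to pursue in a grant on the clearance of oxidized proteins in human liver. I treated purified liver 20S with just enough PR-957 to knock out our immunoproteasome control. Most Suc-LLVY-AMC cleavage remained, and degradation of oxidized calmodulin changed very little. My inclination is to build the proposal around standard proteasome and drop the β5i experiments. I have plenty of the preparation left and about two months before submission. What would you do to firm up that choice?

Keep the β5i experiments for now, because your decision assumes that everything surviving the drug is standard proteasome. Liver can also contain β1–β2–β5i particles, called single intermediates, and these take more PR-957 to block than immunoproteasome does. Your dose may have left much of their activity running. That difference has little direct support beyond engineered human cells, so spend your time measuring it.

First, get purified single intermediate, along with standard proteasome, immunoproteasome and the β1i–β2–β5i double intermediate. If you must make it, strongly overexpress β5i in cells that have standard proteasomes, and check by immunoblot that no β5 remains in the product.

Second, run the peptide assay on all four and your liver preparation across roughly 10 nM to 10 µM. Hold enzyme concentration and pre-incubation constant, and express each point as I = 1 − treated rate/vehicle rate.

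Third, let the single intermediate set your dose. You want it fully off with standard proteasome still working, or else the greatest separation you can get. Jumping to the top concentration could hit β5 and exaggerate the case for β5i.

Fourth, calculate f = (I_liver − I_standard)/(I_reference − I_standard), which assumes the activities add. Insert immunoproteasome for the lower estimate and the single intermediate for the upper. You can say β5 dominates peptide cleavage if even the upper estimate is clearly below half. If the reference does not arrive, use the highest dose that spares standard proteasome, but that yields only a floor for β5i and cannot justify dropping it.

Fifth, remove β5i particles by immunodepletion and compare with a mock treatment. If the drug-resistant activity falls, some of what you called standard proteasome contained β5i.

Treat calmodulin as a separate question, and test its degradation in those depleted samples too. Other catalytic subunits can contribute to protein breakdown, so a single intermediate may keep degrading it even at high PR-957 doses. Persistent degradation alone does not tell you which particle to study.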